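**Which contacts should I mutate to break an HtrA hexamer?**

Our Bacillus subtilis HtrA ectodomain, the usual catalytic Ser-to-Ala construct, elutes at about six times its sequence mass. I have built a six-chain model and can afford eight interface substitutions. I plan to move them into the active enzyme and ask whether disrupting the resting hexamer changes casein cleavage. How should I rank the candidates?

The standard approach is to rank contacts by buried area and conservation, but that assumes the active enzyme has a resting hexamer to break. Your only evidence comes from Ser-to-Ala protein, and that substitution can turn a monomeric HtrA into a mostly hexameric one. You could spend all eight mutants on an interface absent from the resting enzyme.

Before ordering primers, purify the wild type with the same tag and boundaries. Verify its length by SDS-PAGE and its activity on β-casein (10 µM each, 37°C). Then size both proteins without substrate at 10, 50 and 200 µM, and divide apparent mass by sequence mass. A ratio slightly above one can be a flexible monomer, which light scattering will settle. Stripping peptides from your present stock is no substitute, as the alanine itself may be responsible.

If the wild type is hexameric, rank the contacts as planned. That remains possible, because nobody knows how widespread the mutation effect is. If it is monomeric, first test whether substrate induces assembly, and design interface mutants only for an assembly you can detect.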